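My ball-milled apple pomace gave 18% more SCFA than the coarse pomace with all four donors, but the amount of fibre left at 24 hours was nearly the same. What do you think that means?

Most likely, milling made more of the pomace available in a form your fibre measurement doesn't count. SCFA comes from everything fermented, while the residue usually shows only the insoluble material left, so the two results can both be right. I'd consider these explanations, in order.

1. Milling released material from intact cells. Trapped sugars, any starch and some pectin become easier to reach, while the resistant cellulose, skin and seed fraction stays much the same. Pectin that is extracted during the fibre assay can go uncounted in both samples, even if more was fermented in one. Measure soluble carbohydrate and uronic acids as well as the residue.

2. The same amount was broken down, but fermentation got further. Fine particles are attacked sooner, leaving more time for oligosaccharides and lactate to become SCFA. In that case, the coarse pomace should catch up by 48 hours.

3. The residue assay is hiding a difference. Attached bacteria add weight, and fine particles behave differently on filters. Measuring the residue's constituent sugars after acid hydrolysis is more reliable than weighing it.

4. The particles helped without being digested. Even inert particles can modestly raise SCFA, finer ones more, perhaps by offering attachment sites. This doesn't hold in every lab and may be small at your dose, so test it.

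5. The doses differed. Milling can dry the pomace, and sieving can remove skin and seeds. Use one batch, keep all the milled material and dose by dry matter.

I'd start with what you have. Check moisture and soluble and insoluble fibre in both starting powders, then lactate and leftover carbohydrate in the 24-hour supernatants. More left in the coarse supernatants supports the second explanation. Extra acetate would fit pectin fermentation, though it wouldn't prove it.

For the next run, sample at 0, 6, 12, 24 and 48 hours with inoculum-only blanks, and compare both pomaces with and without a water wash. If washing removes the advantage, released solubles explain it. If it persists, test washed inert beads of both sizes before crediting accessibility. Use several masses spanning the pomace's approximate surface area, and give these and bead-free controls the same soluble sugar, since starved cultures would hide the effect.

For now, you can say that milling increased 24-hour SCFA in all four donors without a detectable change in residual fibre.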